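What is really in your negative fraction? Soon after a mouse heart attack, most activated fibroblasts fail to light up a fluorescent activation reporter, probably because it trails the protein it represents. They get collected with the resting cells. Any marker acquired during a transition can miss the newcomers.

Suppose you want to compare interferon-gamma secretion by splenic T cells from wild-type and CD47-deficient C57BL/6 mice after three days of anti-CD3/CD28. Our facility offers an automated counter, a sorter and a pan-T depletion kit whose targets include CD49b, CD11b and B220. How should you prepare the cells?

Depletion also depends on acquired markers, so cells too young to display them remain and contribute to the signal. Immature NK cells lacking all three targets pass through this kit. CD47-deficient spleens have more, and they divide during stimulation, more readily than wild-type ones. Since NK cells can make interferon-gamma, you might overestimate knockout T-cell secretion.

Whichever method you choose, stain both genotypes for CD3, CD4, CD8 and NK1.1 after isolation and at harvest. Gating cannot correct a supernatant, so if carryover differs, we suggest sorting CD4+ and CD8+ cells or adding anti-NK1.1 to the depletion, which also removes NKT cells. Treat both groups identically, recheck purity and plate equal T-cell numbers.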